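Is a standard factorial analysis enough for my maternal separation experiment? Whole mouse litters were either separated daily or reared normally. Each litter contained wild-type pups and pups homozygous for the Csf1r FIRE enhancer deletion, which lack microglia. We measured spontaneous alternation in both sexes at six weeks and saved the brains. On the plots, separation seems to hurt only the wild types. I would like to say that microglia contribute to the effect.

Yes, analyze it as rearing crossed with genotype.

There is a similar-looking experiment in which four groups can mislead. When microglia are removed by injecting newborns with clodronate liposomes, the comparison pups receive empty liposomes, which may disturb the very cells being studied. Separation could then cause trouble only together with the vehicle or the injection, and it takes saline and uninjected animals in each rearing condition to find out.

Your mice lack microglia because of their genotype. Nothing was administered to the wild types, so their separation effect already comes from animals free of that extra challenge. You can go straight ahead.

1. Verify genotypes, and stain a sample of brains from each group to confirm that microglia are missing in the mutants.
2. Fit alternation against rearing, genotype, sex and their interactions. Give litter a random intercept, because separation was applied to whole litters.
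3. For each sex, obtain W, the separated mean minus the normally reared mean in wild types, and M, the same difference in mutants. Give confidence intervals for both.
4. Estimate M minus W with its own interval. This is the test of your claim. A nonsignificant M is not enough, since it could simply be imprecise.
5. Look at normally reared mutants beside normally reared wild types. If the mutants already alternate near chance, separation has little room to make them worse. Check arm entries too, since mice that barely explore give unreliable percentages.

If W is clearly negative, M minus W is clearly positive and the mutants perform adequately at baseline, your reading is reasonable. Report that separation impaired alternation and that the impairment was smaller in mice lacking microglia, supporting their involvement. Because the cells are absent throughout development, the result will not tell you at what age they matter.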